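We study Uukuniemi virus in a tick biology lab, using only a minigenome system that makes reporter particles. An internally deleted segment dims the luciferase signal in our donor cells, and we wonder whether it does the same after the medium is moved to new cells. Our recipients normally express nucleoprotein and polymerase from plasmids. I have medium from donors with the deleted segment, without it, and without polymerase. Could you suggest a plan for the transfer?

Put each medium on recipients that have received no plasmids, and base your answer on them if they give enough signal. A deleted segment may compete for limited nucleoprotein and polymerase, so your usual recipients could relieve the very effect you want to see. That masking is known from Tacaribe virus, and it may not apply to yours, particularly if your segment acts through immune stimulation. Run your usual recipients alongside to find out.

First examine the medium made without the deleted segment. On plasmid-free cells, it should read clearly above the polymerase-free medium and weaken when diluted. Then, for each recipient type, divide the reading with the deleted segment by the reading without it. A value below one in plasmid-free cells but close to one in your usual cells indicates hidden inhibition.

If the signal is too faint, try nanoluciferase. Should helpers remain essential, adjust them for well area, titrate them and recheck the dilution response before believing a negative. Finally, measure both RNAs in the particles, since dimmer recipients may simply have received less minigenome.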